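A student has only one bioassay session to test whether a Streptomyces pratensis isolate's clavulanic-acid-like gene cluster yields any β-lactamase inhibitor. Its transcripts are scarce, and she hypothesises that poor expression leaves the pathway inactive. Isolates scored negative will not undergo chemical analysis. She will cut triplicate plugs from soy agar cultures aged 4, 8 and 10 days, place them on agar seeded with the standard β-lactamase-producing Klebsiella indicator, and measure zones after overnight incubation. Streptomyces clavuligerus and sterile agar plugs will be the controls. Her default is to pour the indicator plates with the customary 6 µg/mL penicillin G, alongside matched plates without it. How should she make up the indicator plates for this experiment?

If the isolate makes no inhibitor, I expect no extra zone on penicillin plates, a clear zone around S. clavuligerus and nothing around sterile agar. But scarce transcripts could equally mean a working pathway with a low output. Would that look any different?

A zone forms only where enough β-lactamase is inhibited for the surviving penicillin to stop growth. If 6 µg/mL is far below what this Klebsiella tolerates, most of the enzyme must be disabled. A strong producer manages that, but a trace producer may not. Both controls could therefore behave perfectly while the isolate gives a false negative. Three culture ages cover timing and triplicates cover plug variation, but neither lowers the detection limit. Since a negative ends the chemical work, that error would go uncorrected.

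More penicillin should help, because nearer the indicator's tolerance, partial inhibition becomes enough to stop growth. Too much would suppress the lawn itself, and I don't know where that happens with her inoculum. With only one session, she needs to bracket the concentration, which costs only extra plates and plugs. Another antibiotic from the isolate could also produce zones, but the penicillin-free plates should reveal that, and chemical analysis would resolve any ambiguous synergy.

I would have her pour identically seeded plates at 0, 6, 20, 60 and 200 µg/mL penicillin G, accepting that the highest may not grow, and put triplicate plugs of each age and both controls on every concentration. She should score the highest concentration that still gives an even lawn around the sterile plugs against the penicillin-free plates. Any reproducible penicillin-dependent zone should send the isolate for chemical analysis, even if nothing shows at 6 µg/mL.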